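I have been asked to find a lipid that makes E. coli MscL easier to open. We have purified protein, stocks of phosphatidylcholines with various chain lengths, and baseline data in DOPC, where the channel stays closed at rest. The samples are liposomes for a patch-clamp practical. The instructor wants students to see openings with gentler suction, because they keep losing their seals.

MscL flattens as it opens, so my first thought is a thinner membrane. Is there any reason to distrust that here?

Bulk thickness can mislead in nanodiscs, where long, saturated DSPC assembled far below its melting temperature can favor expanded MscL. The proposed explanation, still unproven, is that too few lipids must cover an area fixed by the scaffold protein. But these samples are liposomes. No scaffold fixes their area, and the pipette supplies the tension. Ordinary hydrophobic matching applies, so shorter chains should lower the opening threshold.

I will use di-16:1 phosphatidylcholine, which is thinner than DOPC and fluid at room temperature. I will reconstitute by our usual procedure and make a DOPC control at the same protein-to-lipid ratio. Then I will apply suction ramps through similarly sized pipettes and compare the pressure at first opening across several patches. I still expect closed channels at rest. If they open with less suction and the seals hold, that preparation goes to the class.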